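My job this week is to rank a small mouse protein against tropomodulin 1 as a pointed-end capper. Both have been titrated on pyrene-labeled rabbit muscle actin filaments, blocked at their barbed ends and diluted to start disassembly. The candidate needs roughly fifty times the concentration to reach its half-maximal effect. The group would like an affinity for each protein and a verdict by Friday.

First I must titrate both proteins against elongation, starting at low nanomolar concentrations. Stopping addition can require a hundredfold less capper than slowing loss, enough to reverse this ranking, so I cannot call the disassembly midpoint an affinity.

I'll supply capped seeds with 2 µM pyrene actin and fit control-normalized initial slopes to r = 1 − A·c/(K + c), where c is concentration and A is maximal inhibition. K is my apparent dissociation constant, pending direct binding measurements.

The precedent is only one protein family, so mine could still prove weak. Friday's verdict will rank growth and loss separately.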